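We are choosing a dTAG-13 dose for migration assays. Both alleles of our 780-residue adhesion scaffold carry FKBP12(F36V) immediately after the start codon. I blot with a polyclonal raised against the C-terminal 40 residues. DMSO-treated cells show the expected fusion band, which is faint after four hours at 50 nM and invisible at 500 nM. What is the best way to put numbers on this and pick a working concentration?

You can use your current antibody and take the fading band as depletion. A tail serum can lose its binding when the tag is fused onto that same tail, which makes cells look depleted before anything has been degraded. Your tag follows the start codon, at the opposite end of the protein. The C terminus is unchanged, and the fusion is visible in DMSO.

Treat three independent cultures for four hours with 0, 5, 15, 50, 150 and 500 nM compound, keeping the DMSO concentration constant. Load equal amounts of protein, and include twofold dilutions of the DMSO-treated tagged lysate on each gel. These define the linear range and the faintest band you can detect.

After normalising to loading, work out percentage depletion as 100 × [1 − (dTAG signal / DMSO signal)]. Give a bound for blank lanes. For example, if a sixteenfold dilution is still visible, a blank lane means more than about 94% depletion.

Pick the lowest concentration that reaches the plateau, and confirm that depletion lasts for the length of your migration assay.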